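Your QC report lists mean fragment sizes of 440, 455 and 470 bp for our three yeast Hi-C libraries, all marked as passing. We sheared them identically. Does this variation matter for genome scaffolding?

No, that variation doesn't matter. A 30 bp spread is ordinary for identically sheared samples, given small differences in bead cleanup and sizing, and all three libraries are in a good range for paired-end sequencing.

Hi-C scaffolders order and orient contigs by how often they contact one another over thousands of bases or more. They don't use fragment length to estimate those distances, so there is no need to reshear, size select again or adjust any settings.

Go ahead and pool them by molarity, using each library's own mean size. For a yeast genome of about 12 Mb, 5 to 10 million read pairs per strain is usually ample. If all three come from the same strain, remove duplicates within each library and then merge them. When you inspect the scaffolds, remember that yeast centromeres cluster, so strong spots between different chromosomes are expected and shouldn't be taken as evidence for a join.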